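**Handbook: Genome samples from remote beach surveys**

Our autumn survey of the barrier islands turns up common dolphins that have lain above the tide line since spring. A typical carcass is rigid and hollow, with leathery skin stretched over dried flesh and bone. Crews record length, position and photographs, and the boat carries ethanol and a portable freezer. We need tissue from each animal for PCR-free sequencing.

Most people would first drop a strip of skin into ethanol, since it looks sound and yields abundant, clean DNA. On mummified animals, however, that DNA can be badly fragmented, probably by weathering.

1. Confirm that the carcass is mummified (stage 5). During advanced decomposition (stage 4), all tissues are likely to need degraded-DNA libraries.
2. **Cut deep muscle below and behind the dorsal fin.** This sheltered tissue can retain longer DNA.
3. **Bag it and freeze it at −20 °C with no ethanol.** Muscle stored in ethanol at room temperature tends to give shorter fragments.
4. Collect enough for several extractions, because yields are often small and uneven.
5. Keep backup skin in 96% ethanol, which protects weathered skin better than freezing does.
6. Compare both extracts by electrophoresis. Concentration is a poor guide to integrity, and the muscle advantage rests on thin evidence that varies between labs.
7. Check amount and purity separately against the provider's limits. Absorbance ratios are unreliable below about 20 ng/µL.
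8. Sequence shallowly first, because microbes may have supplied the long fragments.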